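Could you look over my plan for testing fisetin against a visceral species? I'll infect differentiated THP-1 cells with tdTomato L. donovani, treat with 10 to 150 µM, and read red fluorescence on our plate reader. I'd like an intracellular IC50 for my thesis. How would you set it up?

Build it around microscopy. With L. amazonensis in RAW 264.7 cells, fisetin raises background from about 30 µM and masks the dose response. Check your system using identically handled uninfected cells with fisetin or vehicle, and discard affected readings. Limited evidence says washing and blanks won't rescue them.

Count Diff-Quik-stained amastigotes in 200–500 macrophages per culture, multiply percent infected by amastigotes per infected cell, and fit inhibition relative to untreated controls. Measure toxicity alongside, since fisetin harms macrophages before halving infection. Put the count-based result in your thesis.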